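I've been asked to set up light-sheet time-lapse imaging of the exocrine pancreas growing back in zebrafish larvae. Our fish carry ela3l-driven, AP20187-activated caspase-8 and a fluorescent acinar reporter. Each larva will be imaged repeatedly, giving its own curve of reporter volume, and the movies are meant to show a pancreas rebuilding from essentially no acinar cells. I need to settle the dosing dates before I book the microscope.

I should apply 5 µM AP20187 at 7 days post fertilization and wash it out at day 9. That leaves virtually no acinar tissue. Dosing on days 5–7 would get me to the microscope sooner, but it spares about a twentieth of the tissue, and dividing acinar cells soon return. My movies might then just show a remnant expanding. Clearance continues after the drug is gone, so I'll judge the loss two to four days after washout, against age-matched controls. I'll book the light-sheet from day 9 onward.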